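Killer yeast assays are meant to show whether one yeast responds to another's secretions. Clearing, death staining and colony counts can all be negative when the cells respond by growing longer, since each detects only inhibition or killing. In general, tests that hinge on the same process can be wrong together.

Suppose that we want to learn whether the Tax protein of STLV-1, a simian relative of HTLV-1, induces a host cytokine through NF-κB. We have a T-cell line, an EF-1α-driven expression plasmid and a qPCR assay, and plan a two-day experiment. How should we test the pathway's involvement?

The obvious choices are a drug, dominant-negative IκBα and an NF-κB-defective mutant. Like the yeast readouts, they have one basis and could overlook one thing, here a loss of the inducer. That would exaggerate NF-κB dependence.

With HTLV-1 Tax in T cells, all three can deplete the protein, because NF-κB activity stabilises it. An independent promoter and steady mRNA offer no assurance. Laboratories disagree on how widely this holds, and it remains a suspicion for the simian protein.

Start with one block, and quantify Tax protein in the cultures used for RNA. If it falls, observation alone won't suffice as it does for yeast shape. Titrate the plasmid down in uninhibited cells, with total DNA unchanged, and compare cytokine induction at equal Tax protein.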